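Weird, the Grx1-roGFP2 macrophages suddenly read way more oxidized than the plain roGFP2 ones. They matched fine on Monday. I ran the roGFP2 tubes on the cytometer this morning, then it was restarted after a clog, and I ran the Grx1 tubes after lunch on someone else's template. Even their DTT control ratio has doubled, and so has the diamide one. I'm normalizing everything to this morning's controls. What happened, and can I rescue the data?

The afternoon run almost certainly used different detector settings, and you can probably rescue it. DTT and diamide fix the sensor at its two extremes, so when both ratios double, the measurement scale has changed. The other template probably had a different 405 or 488 detector voltage, and normalizing to the morning controls makes that look like oxidation.

1. Compare the FCS metadata from both runs. Check voltages, detector assignments and compensation, and confirm that you used area or height consistently. Stored compensation can simply be removed from the raw data.

2. Redraw the gates for the afternoon files, selecting live, single, sensor-positive cells. Check that neither channel is off scale or down in the noise. Subtract autofluorescence only using negative cells from the same settings.

3. Normalize each line to its own controls from the same session. Calculate the oxidized fraction as (R - Rred) / [F(Rox - R) + (R - Rred)], where R is the 405/488 ratio, Rred and Rox are the DTT and diamide ratios, and F is the 488 intensity with diamide divided by that with DTT. A constant gain change cancels out.

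4. Check that the afternoon Rox/Rred matches Monday's Grx1 value, as it should if both ends doubled. Then compare the oxidized fractions between lines, which I'd expect to agree again.

If the settings turn out to be identical, the clog or restart may have disturbed the laser delay or fluidics. Plot both channels and their ratio against time. A steady offset is usually correctable in the same way, but drift between tubes or clipped signals means rerunning. If only the Grx1 samples remain oxidized after correction, consider their wait over lunch, since that sensor responds faster to handling stress.

For any rerun, pass the bead QC first, then alternate fresh tubes of both lines on your own template, with controls at the start and end.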